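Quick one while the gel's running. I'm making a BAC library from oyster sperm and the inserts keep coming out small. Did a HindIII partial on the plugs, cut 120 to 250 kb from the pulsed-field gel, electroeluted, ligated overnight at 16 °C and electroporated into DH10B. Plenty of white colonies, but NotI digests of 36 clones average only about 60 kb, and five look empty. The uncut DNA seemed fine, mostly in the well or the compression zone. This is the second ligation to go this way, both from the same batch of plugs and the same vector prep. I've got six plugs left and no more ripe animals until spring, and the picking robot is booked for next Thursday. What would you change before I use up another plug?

I'd add a second size selection. Small fragments most likely got trapped in your 120 to 250 kb slice, and they ligate and transform much better than large ones.

Before using a plug, run any leftover eluate on a pulsed-field gel. Plenty of DNA below 100 kb means trapping or damage during elution. If it looks full-sized, a small contaminating fraction can still dominate. Also run a vector-only ligation. Five empties in 36 won't explain that average, but many white colonies on this control would justify fresh vector.

Then digest half a plug and load it lightly, since sperm plugs are easily overloaded. Cut 150 to 200 and 200 to 250 kb separately, rerun both at about 4 V/cm with 3 to 5 second pulses for 14 to 18 hours, and recover the compressed bands. Keep that DNA away from UV, use wide-bore tips, and ligate promptly with a five to tenfold molar excess of vector. Drop-dialyze and compare your usual electroporation setting with about 13 kV/cm, as lower fields favor large clones.

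Check 20 to 30 clones before scaling up. If they're still small, incubate a plug sliver in digestion buffer without enzyme to test for nuclease, and repeat the proteinase K treatment and washes if it smears. Move the robot booking unless inserts exceed about 100 kb by Tuesday.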